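Have you ever wondered what stays behind on a piece of paper? Enzymologists studying a protein that cuts and reconnects sugar chains can find it sluggish on cellulose and lively on dissolved material. It probably gets stuck to the fibres, so what looks like a biological preference may be partly an artefact.

RNA researchers have a related trouble with membranes intended to trap only protein-linked RNA. Some makes trap unlinked RNA as well, by a mechanism still unknown, as a sample without crosslinking reveals. Whatever the chemistry, both groups can mistake the behaviour of a solid for that of their sample.

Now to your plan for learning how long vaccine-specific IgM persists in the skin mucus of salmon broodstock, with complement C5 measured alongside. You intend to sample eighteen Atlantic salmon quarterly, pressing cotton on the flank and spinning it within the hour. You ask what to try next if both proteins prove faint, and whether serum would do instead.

Your method also trusts a solid to give back what it receives, and large surfaces often keep a portion. Read cotton for the cellulose or membrane, and your two proteins for what gets caught. Unlike the RNA workers, you discard the solid, so your values will err downwards. You could announce that the antibody has gone while it is still there.

Serum tracks mucus too poorly, so examine the absorbent first. Cotton loses both proteins from salmon mucus, presumably by binding them, and a single replacement may rescue only one. Medical wipes preserve specific IgM but lose C5, and gauze does the reverse. Since few brands have been examined, scrape some spare vaccinated fish and spin 300 µL shares of each sample in filter tubes with cotton, wipe, gauze or nothing. Compare every filtrate with its no-absorbent partner on the same plate, and give each protein the material that returns it most fully and reliably.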